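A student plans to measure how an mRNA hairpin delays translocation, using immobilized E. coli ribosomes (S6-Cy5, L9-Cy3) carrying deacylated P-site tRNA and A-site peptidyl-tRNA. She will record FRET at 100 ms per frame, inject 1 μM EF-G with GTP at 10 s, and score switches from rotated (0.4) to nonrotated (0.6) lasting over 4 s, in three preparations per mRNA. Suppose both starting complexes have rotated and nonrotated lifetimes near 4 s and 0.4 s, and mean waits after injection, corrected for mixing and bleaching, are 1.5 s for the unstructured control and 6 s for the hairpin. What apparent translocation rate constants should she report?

The main concern is that pretranslocation ribosomes visit the nonrotated state spontaneously, which could be mistaken for translocation. With a lifetime of 0.4 s and roughly exponential dwells, only exp(−10), or about 5 in 100,000, of these visits last over 4 s. Each ribosome makes at most a few visits while waiting, so false events are negligible. The 4 s criterion adds no delay provided that each wait ends at the start of the qualifying dwell.

A second possibility is that the hairpin changes the availability of the rotated state on which EF-G acts. Both complexes, however, are rotated about 91% of the time, so this cannot explain a fourfold difference. A spontaneous visit running directly into translocation could shift an event by only a few tenths of a second. The 100 ms frames resolve both waits well, and mixing and bleaching are already accounted for.

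She should report the reciprocals of the mean waits: about 0.67 s⁻¹ for the control and 0.17 s⁻¹ for the hairpin, a fourfold slowing. These are apparent constants at 1 μM EF-G, covering factor binding and any unproductive attempts as well as translocation itself.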